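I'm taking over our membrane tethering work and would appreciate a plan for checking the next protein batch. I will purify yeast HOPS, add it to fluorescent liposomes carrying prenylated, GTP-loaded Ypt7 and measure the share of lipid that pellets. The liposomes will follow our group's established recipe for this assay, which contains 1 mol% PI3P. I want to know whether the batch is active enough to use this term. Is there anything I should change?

Your established recipe is the right choice. Lipid composition becomes a trap when a low-PI3P recipe is carried over to yeast CORVET and Vps21. That complex needs high PI3P in a suitable background, by default 10 mol% in a full dilinoleoyl vacuole-mimicking mixture, and it can otherwise look inactive. You are testing HOPS on Ypt7 liposomes, and that pairing is much less selective about its membrane.

Make the liposomes as your group normally does, and keep the usual protein concentration, incubation and spin. Set up replicate tubes of the complete reaction, along with one control that receives buffer in place of HOPS and another that lacks Ypt7. Work out the pelleted fraction for each tube, and count the signal above both controls as Rab-dependent tethering. If you have an aliquot of a trusted batch, include it as a benchmark.

Leaving the lipids alone also keeps your numbers comparable with the group's records. Go ahead with 1 mol% PI3P, and accept the batch if it meets your normal standard.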